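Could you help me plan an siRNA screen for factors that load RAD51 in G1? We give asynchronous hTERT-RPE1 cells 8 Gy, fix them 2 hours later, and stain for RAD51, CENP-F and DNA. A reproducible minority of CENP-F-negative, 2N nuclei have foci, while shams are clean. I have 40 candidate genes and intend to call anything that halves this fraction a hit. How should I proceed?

First establish that your readout measures recruitment in G1. A cell irradiated in G2 or mitosis can divide before fixation, leaving two damaged, CENP-F-negative, 2N daughters. The G2 checkpoint does not reliably prevent this, and clean shams cannot rule it out. Any knockdown that slows division could therefore look like a hit.

1. Set up sham and irradiated wells, each with vehicle or nocodazole. Try 50 ng/mL, then settle on the lowest concentration at which shams accumulate mitoses without anaphases or telophases.
2. Add the drug 1 hour before irradiation and maintain it through every medium change until your 2-hour fixation. This continuous block matters most.
3. Keep EdU present throughout and reject labeled nuclei, since early S cells have little CENP-F. EdU cannot replace the block, because cells already in G2 stay unlabeled. Reject mitotic and 4N cells too, as cells slipping out of arrest can resemble G1.
4. Score about 200 G1 nuclei per condition in each of three experiments. Record the positive fraction and, for crowded foci, total focus area times mean focus intensity per nucleus.
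5. Subtract the matching sham from each irradiated value, separately for drug and vehicle.
6. Confirm that irradiated S/G2 cells still form RAD51 foci in nocodazole, and stain for RPA to look for resected DNA in G1.

If the response vanishes under the block, it was probably inherited, and your screen would be unlikely to find G1 loading factors. If it persists, G1 recruitment is supported, although completed recombination is not shown. If it falls partway, both sources probably contribute. In either of those last two cases, screen on the response that remains in nocodazole.

Evidence for this carry-over is limited to one fibroblast line and time point, so let the pilot decide for RPE1 before you order the library.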